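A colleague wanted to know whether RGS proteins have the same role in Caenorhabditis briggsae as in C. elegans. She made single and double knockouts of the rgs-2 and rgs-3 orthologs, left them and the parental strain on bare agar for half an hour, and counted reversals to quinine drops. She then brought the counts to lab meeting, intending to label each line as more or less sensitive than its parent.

The direction of an RGS mutant's avoidance phenotype can depend on how long it has been off food, and genotypes change direction at different times. In C. elegans, these single mutants pass from poor avoidance to hypersensitivity by roughly 30 minutes, but the double takes 45 to 60. Her shared half-hour wait could therefore give a line the wrong label.

She should assay every line beside the parent at 10, 30, 45 and 60 minutes, using new animals each time. Buffer gives the background, 1 mM quinine exposes hypersensitivity, and 10 mM exposes response failure, provided these doses are weak and strong for her species. After scoring at least 40 animals per condition across three days, she should plot the mutant fraction responding minus the time-matched parental fraction and test whether genotype interacts with time.

The C. elegans schedule has little evidence behind it and may not transfer, so she should continue past an hour if a curve is still climbing. Any claim of conservation should rest on the complete curves.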